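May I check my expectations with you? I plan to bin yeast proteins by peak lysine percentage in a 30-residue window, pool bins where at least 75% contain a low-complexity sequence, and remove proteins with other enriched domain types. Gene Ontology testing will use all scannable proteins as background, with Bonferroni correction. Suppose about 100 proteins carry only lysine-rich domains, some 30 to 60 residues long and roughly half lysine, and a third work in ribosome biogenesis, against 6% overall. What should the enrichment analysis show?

Your test responds only to how many selected proteins carry each annotation. If lysine-rich domains were unrelated to function, you would see about 6 ribosome biogenesis proteins in 100, give or take 2 or 3, whereas you expect about 33.

Window length could change who makes the list, but it would have to remove most of that excess to matter. A 30-residue window fits inside domains of 30 to 60 residues and reads about 50% lysine, against roughly 7% across the proteome. Even a 60-residue window would read nearly 30% for the shortest domain. Other reasonable settings should therefore mainly exchange borderline members.

Generally basic proteins, such as ribosomal proteins, could also enter the set and contribute related terms. However, 15 lysines in 30 residues is unusual even for them, and they would have to dominate your hits to change the reading.

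You should see clear enrichment for ribosome biogenesis, about 5.5-fold, with a raw p-value of roughly 10^-16 that easily survives Bonferroni correction over thousands of terms. Overlapping terms such as rRNA processing and nucleolus will probably appear too, largely reflecting the same proteins. That supports an association between lysine-rich domains and ribosome biogenesis.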